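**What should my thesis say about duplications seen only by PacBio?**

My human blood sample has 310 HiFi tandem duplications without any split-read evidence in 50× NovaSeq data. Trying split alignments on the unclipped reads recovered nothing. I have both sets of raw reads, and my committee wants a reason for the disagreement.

**Best answer:** People tend to blame identical copies, but expect around three quarters to have distinguishable junctions, generally with hardly any correctly sequenced reads.

Assemble each allele carefully from HiFi reads, as consensus errors distort both of the following checks. First, calculate what fraction of read-length windows spanning the breakpoint score higher against the reference once the duplication is introduced. Second, remap your NovaSeq reads to the allele and count error-free crossings.

A fraction under 0.3 means an uninformative junction. At least 0.5, with fewer than five crossings, points to poor sequencing. Report both measurements.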